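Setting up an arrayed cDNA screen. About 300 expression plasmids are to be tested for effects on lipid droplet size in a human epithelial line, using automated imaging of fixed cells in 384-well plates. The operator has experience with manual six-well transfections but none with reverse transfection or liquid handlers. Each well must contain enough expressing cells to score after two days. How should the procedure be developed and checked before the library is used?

Develop the reverse transfection by hand with control plasmids, then automate it.

1. Using a fluorescent reporter in the library backbone, test 20, 40 and 60 ng DNA, 2 to 4 µL lipid per µg, and 1,000 to 3,000 cells per well. Incubate 10 µL complexes for 20 minutes, then add 40 µL cells.
2. Fix at 48 hours in 4% formaldehyde and stain with Hoechst and a spectrally compatible droplet dye. Avoid alcohols, which extract lipid. Aim for 70% confluence and at least 200 healthy expressing cells imaged per well.
3. If the constructs are untagged, include 10 to 20% nuclear fluorescent marker plasmid and score only positive cells.
4. Confirm that a positive control such as CIDEC separates from empty vector. Add 50 to 100 µM oleate on BSA if droplets are scarce.
5. Check the liquid handler with dye for precision, carryover and dead volume. Keep cells suspended, and rest plates for 20 minutes before incubation to reduce edge effects.
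6. Run control plates on three days, looking for positional effects and ideally a Z′ near 0.5.
7. Pilot 20 plasmids, then screen concentration-normalized DNA in triplicate, with scattered controls and medium-filled outer wells.

Lipofection can trigger apoptosis. If too few cells survive after optimization, try adding the pan-caspase inhibitor Q-VD-OPh (10, 30 or 100 µM) to the cells 20 minutes before dispensing and leaving it in. Benefit here is uncertain and rescued cells may remain stressed, so compare scorable cell counts and droplet size against matched DMSO.

At this scale, an electronic multichannel is a workable fallback. If the line transfects poorly, consider lentivirus.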